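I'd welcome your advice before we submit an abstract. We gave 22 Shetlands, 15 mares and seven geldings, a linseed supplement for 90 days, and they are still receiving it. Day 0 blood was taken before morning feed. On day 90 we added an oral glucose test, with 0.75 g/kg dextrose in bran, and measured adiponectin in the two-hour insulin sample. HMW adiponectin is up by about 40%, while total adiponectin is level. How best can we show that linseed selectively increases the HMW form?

Please hold the abstract until you have day 90 values from unfed ponies. The glucose test can produce your entire pattern unaided: HMW adiponectin commonly gains some 20–50% in two hours while the total stays about level. The HMW-to-total ratio goes up too, so it offers no independent support.

Here is how I would proceed.

First, verify feeding and bleeding times for every pony on both days.

Second, and most importantly, look for the baseline insulin plasma taken just before the bran. Measure both forms of adiponectin in it and compare those results with day 0. If none was saved, rebleed on a separate morning while supplementation continues. Match the day 0 conditions, with hay and concentrates withheld for a minimum of three hours and no lush grass beforehand. How long the rise lasts hasn't been established, so avoid sampling soon after another test.

Third, if you have both day 90 tubes, work out two-hour minus pre-meal HMW adiponectin for each pony. Run a Wilcoxon signed-rank test on the differences and set their median against the gain you were crediting to linseed. Similar sizes would suggest that the test explains most of it.

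Fourth, resist correcting the numbers you already have. Perhaps a third of animals have no rise, whereas mares and small ponies, which make up your herd, tend towards larger ones. Insulin and glucose responses don't appear to tell you which animal did what.

Fifth, write up the resting comparison, remembering that without controls even a real change may have other causes. If you can't get resting values, say that you cannot distinguish the supplement's effect from that of sampling.

For your next trial, use the same feed restriction at each visit. Take adiponectin with baseline insulin and glucose right before the bucket goes in, then take insulin and glucose at two hours. A catheter will spare the ponies a second needle.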